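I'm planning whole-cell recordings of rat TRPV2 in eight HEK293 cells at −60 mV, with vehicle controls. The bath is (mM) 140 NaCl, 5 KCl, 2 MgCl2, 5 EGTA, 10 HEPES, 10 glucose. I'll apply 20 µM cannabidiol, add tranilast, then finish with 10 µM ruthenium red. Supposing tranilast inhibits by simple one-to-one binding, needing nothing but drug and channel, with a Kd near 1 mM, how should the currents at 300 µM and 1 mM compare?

Let's start with the binding and then follow the drug to the recorded current. For one site, where occupancy silences the channel, the fraction of current remaining is Kd/(Kd + concentration). That gives us 1/1.3 at 300 µM and 1/2 at 1 mM, provided those are the free concentrations at the cell.

Our first possible loss is precipitation. Tranilast is poorly soluble as the neutral acid, and if both solutions saturated at or below 300 µM, we would see the same inhibition twice. At pH 7.4, however, it is almost entirely the much more soluble carboxylate, so such a low ceiling is unlikely, although 1 mM leaves less margin. We should set the pH after adding the EGTA, prepare the drug fresh and check for crystals. A modest loss would matter little, since 800 µM would still leave about 56% of the current.

Next, could the bath capture the drug or remove something it needs? We have no albumin to bind it, and 2 mM magnesium should complex a lone carboxylate only weakly. EGTA removes calcium, but our assumed mechanism needs none, and cannabidiol opens TRPV2 without it. Calcium-free solution actually helps by limiting desensitisation that could pass for block.

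Last, we turn current into a fraction. Leak would dilute the apparent inhibition, and rundown would exaggerate it. Subtracting the current left in ruthenium red and comparing with time-matched vehicle should make both small beside the expected gap of about 27 percentage points.

So we expect about 77% of the cannabidiol-evoked current to remain at 300 µM and about 50% at 1 mM, corresponding to 23% and 50% inhibition. The inward current at 1 mM should be about 0.65 times that at 300 µM. For example, a starting current of −1,000 pA would settle near −770 pA and −500 pA, respectively.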